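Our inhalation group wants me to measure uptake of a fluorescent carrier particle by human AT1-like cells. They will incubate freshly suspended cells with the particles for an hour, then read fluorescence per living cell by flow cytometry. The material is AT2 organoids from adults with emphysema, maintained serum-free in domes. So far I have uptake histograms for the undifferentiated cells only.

The usual route is to drop Wnt activators and growth factors and add a LATS inhibitor, but it can make adult organoids compact, vacuolated and very hard to dissociate unharmed. My uptake signal could then reflect injury.

Since AGER can be induced without dropping anything, I will add the inhibitor to complete expansion medium. After ten days of growth, I will start at 10 µM TRULI and continue for seven days, feeding every two to three. At harvest I will use TrypLE at 37°C, pipetting and checking every four minutes and allowing up to thirty. Then I will quench cold, spin at 400 × g for five minutes, and rewarm for the assay.

AT2 cells will persist, so I need an AGER gate, and I should describe those cells as largely transitional.

I have no viability figure to rely on, nor assurance that emphysema cultures behave alike. Spare domes will let me choose dose and digestion time by live AGER-positive singlets recovered. Staining intact organoids will help reveal whether digestion loses those cells or their epitope.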